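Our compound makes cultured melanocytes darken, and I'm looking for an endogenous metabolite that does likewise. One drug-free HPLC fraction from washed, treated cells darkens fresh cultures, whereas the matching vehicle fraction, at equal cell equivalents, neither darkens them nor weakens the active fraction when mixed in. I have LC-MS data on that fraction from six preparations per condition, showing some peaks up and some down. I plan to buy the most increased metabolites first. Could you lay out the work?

Go ahead with the increases. Ranking that way is risky when all you have is a profile of drug responses. In that setting, an active metabolite may fall in cells through export, and large rises may be unrelated to the phenotype, so you would examine raw medium data and include an inactive drug relative. Your transfer experiment has already located the activity in a cellular fraction, and the mixing result argues against loss of an inhibitor. You are looking for something that fraction contains more of after treatment.

1. Subtract process blanks and normalize peak areas to the number of cells extracted. Group isotopes, adducts and fragments so that each compound counts once.

2. Compare treated and vehicle preparations on log-transformed areas, correcting for multiple tests. Order the significant increases by fold change, including peaks found consistently only after treatment.

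3. Inspect the leading peaks and confirm their identities against authentic standards by retention time and fragmentation.

4. Quantify each in the active fraction, and calculate the concentration that the recipient cultures received.

5. Add each exact compound to fresh melanocytes over a dose range spanning that concentration. Include solvent, the vehicle fraction and the active fraction as controls. Measure melanin per cell and viability, and use cell-free wells to catch compounds that darken by themselves.

6. Spike any hit into the vehicle fraction at its treated level. If that restores the full effect, the compound can account for the fraction's activity. Check its close relatives and breakdown products too.

7. If nothing works singly, test the leading compounds together, then split the active fraction further and follow the activity. The responsible molecule may ionize poorly.

You can place the first order as soon as you have ranked and annotated the peaks already in hand.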